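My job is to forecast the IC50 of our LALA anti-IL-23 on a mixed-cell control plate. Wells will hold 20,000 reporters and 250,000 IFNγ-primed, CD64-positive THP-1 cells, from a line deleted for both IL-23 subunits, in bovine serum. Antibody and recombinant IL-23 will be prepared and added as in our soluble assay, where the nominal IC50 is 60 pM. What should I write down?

THP-1 cells alongside reporters make me think of multiplying by ten. That is roughly the penalty for a silenced antibody in a secreting co-culture, where wild type stays near baseline, seemingly helped by its hold on CD64. The probable cause is a sustained, concentrated supply of new target close to the receptors, which a free blocker struggles to catch.

But these cells can't make IL-23. Every molecule will come from my pipette, at the usual concentration and with the usual chance to meet antibody first. There is no local source to keep up with, and so no reason to apply that multiplier. I'll write down about 60 pM and use our standard dilutions.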